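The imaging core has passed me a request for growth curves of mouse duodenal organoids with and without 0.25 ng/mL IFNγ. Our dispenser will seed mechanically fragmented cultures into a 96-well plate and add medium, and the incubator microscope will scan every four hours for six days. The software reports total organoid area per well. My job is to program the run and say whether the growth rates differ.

A quick run could show a lower IFNγ curve and call it slower growth when fewer fragments had established. Total area mixes those outcomes. Just after fragmentation, even this dose costs organoids, whereas after 90 minutes of recovery it does not. Frequent scans and vehicle wells cannot remove that interaction with injury.

I will therefore program the first dispense as cytokine-free ENR throughout, using one fragment pool. At 24 hours, the microscope will take a baseline count, and the dispenser will switch wells to IFNγ or vehicle. I will schedule a refresh at 72 hours and plain medium at 120 hours. That keeps exposure to four days, a reasonable but unproven limit, because five can deplete stem cells. I will export counts and individual areas separately.

The recovery time rests on little evidence, and our dispenser may handle fragments differently. I will reserve pilot columns for immediate cytokine and immediate vehicle, then compare viable organoids per seeded fragment. If delayed treatment also lowers that fraction, I need a longer pause or a smaller dose.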